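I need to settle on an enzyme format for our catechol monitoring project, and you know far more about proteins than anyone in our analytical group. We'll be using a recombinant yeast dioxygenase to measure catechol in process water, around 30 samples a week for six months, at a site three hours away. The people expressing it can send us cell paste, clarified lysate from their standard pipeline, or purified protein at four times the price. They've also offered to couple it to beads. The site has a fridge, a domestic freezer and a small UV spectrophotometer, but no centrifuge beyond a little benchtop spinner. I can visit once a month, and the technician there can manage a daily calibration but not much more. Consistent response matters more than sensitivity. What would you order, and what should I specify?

I'd order purified protein, all from one batch. Lysate is cheaper but can fade within days and adds UV background, paste needs processing, and reused beads lose activity.

Ask for enough for 2,500 assays, covering duplicates and calibration, in weekly aliquots in Tris at pH 7.5. Have it prepared without EDTA or protease inhibitor cocktail, since even cOmplete EDTA-free may inactivate it. Specify activity per mL and ship and store it refrigerated, as freezing may kill it. Six months is uncertain, so check activity monthly. If a trial aliquot in 50% glycerol survives -20 °C, keep reserves that way, in an insulated box to soften defrost cycles.

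Use enough enzyme to finish within five minutes and read the endpoint at 260 nm in UV-transparent cuvettes, so modest activity loss won't change results. Subtract sample and enzyme blanks, calibrate daily with fresh catechol, and check a spiked process sample on each visit.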